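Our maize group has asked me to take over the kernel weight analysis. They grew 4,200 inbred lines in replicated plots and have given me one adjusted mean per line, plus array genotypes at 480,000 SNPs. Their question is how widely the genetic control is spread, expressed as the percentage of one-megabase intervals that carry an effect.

Most people would feed every marker into a window mixture and let it estimate the percentage. With so few lines per marker, a shared effect variance risks an answer near 100%, while per-window variances would echo my initial guess.

I'll instead estimate it with a shared variance on roughly 50,000 evenly spaced markers, then hold that posterior mean constant when I restore the rest. The causal intervals are the same at either density.

The support is only simulated cattle data, so first I'll test recovery of known percentages on our genotypes, from widely separated starts.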